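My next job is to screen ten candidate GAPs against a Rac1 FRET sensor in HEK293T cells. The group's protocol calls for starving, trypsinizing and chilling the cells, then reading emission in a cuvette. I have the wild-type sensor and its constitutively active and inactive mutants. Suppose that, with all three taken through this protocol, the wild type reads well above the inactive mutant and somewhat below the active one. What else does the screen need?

The emission ratio pools light from active and inactive sensor molecules, and a GAP lowers it by shifting some from the first group to the second. I can only see that if a fair share is still active when the cuvette goes in.

That condition fails for the TC10 sensor in HEK293T cells. It is almost fully on in fixed, attached cultures, yet bottoms out in starved, trypsinized, chilled ones, so its GAPs belong in an attached assay. I shouldn't assume Rac1 behaves the same way, and my mutants answer the question that matters here. The inactive sensor marks the floor under this exact handling. A wild-type reading well above it means there is signal for a GAP to remove.

So the usual protocol is reasonable. I'll co-express each candidate with the wild-type sensor, keep starvation, harvest and time on ice consistent, and carry sensor alone and both mutants in each batch. A hit will be a lower acceptor/donor ratio than sensor alone. All ten candidates are going into cuvettes.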